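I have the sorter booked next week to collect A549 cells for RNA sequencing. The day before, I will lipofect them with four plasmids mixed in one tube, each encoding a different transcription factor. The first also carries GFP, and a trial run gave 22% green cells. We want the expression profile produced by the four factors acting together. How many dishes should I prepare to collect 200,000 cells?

Only one of your four plasmids has a reporter. Despite premixing, perhaps just a third of expressing cells express all four, so sorting on GFP would blend different factor combinations. More DNA is unlikely to help.

Give each plasmid a distinct color, compensate with single-plasmid transfections, and set each threshold using a transfection omitting that plasmid. Sort live singlets above all four thresholds. Evidence for that third is narrow, so pilot your own all-positive fraction. Divide 200,000 by that fraction and by live cells per dish, then allow for sorting losses.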